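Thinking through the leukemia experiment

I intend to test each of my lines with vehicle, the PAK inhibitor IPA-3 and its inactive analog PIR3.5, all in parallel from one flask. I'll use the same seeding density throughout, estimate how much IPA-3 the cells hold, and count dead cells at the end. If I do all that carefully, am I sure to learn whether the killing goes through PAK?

An inactive analog can have toxicity of its own, and that toxicity can differ sharply between lines. PIR3.5 is mostly mild in leukemia lines at 20 μM for 48 hours, yet it kills about 90% of HL-60 cells, compared with about 30% for IPA-3. The reason isn't known.

My parallel wells will settle whether the control is usable in my cultures, but they can't guarantee an answer about PAK. If PIR3.5 tracks vehicle and IPA-3 kills, I keep the control, knowing IPA-3 could still have side effects of its own. If PIR3.5 kills substantially, I can neither subtract that death nor call IPA-3 off-target.

The exposure check is worth keeping, because equal doses give different cell-associated amounts. I'll measure mean fluorescence by flow cytometry at one hour (405 nm excitation, 450 nm emission), subtract untreated cells and divide by cell volume.

I'll go ahead as planned. Wherever the analog kills, I'll check another lot, then try an unrelated PAK inhibitor and depletion, accepting a negative knockdown only if PAK2 Ser141 phosphorylation falls.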